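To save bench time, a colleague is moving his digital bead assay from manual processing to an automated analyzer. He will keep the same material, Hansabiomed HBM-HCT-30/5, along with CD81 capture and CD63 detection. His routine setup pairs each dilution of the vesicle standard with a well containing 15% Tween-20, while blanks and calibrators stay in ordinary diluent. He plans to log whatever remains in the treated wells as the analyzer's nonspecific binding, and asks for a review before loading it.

The treated wells cannot be taken as nonspecific binding. With this standard and antibody pair, Tween-20 can raise the signal, to nearly triple at 15%. He could end up blaming the analyzer for real vesicle signal. A sandwich responds to anything bearing both accessible markers, whether or not it is an intact vesicle. The detergent may produce fragments that retain both, or it may expose epitopes. Measurements are limited, so he should establish the response on the new instrument as follows.

1. Divide one preparation into six aliquots. Leave one untreated, and bring three to 1%, 5% and 15% Tween-20.
2. Sonicate the remaining two for 5 and 20 minutes, keeping them cool. Twenty minutes can bring the reading near background, but it is only a starting point for his sonicator.
3. Make blanks and calibrators at each final detergent concentration. Ordinary diluent cannot account for what the detergent does to the assay.
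4. Load equal vesicle inputs in replicate, and subtract each condition's own blank.
5. Wherever the result is close to the blank, assay CD81 and CD63 separately. Sonication might make pieces too small to hold both markers, but it might simply damage the epitopes, which would make it useless as a control.
6. Reject any treatment whose corrected signal persists or rises. If nothing removes the signal, or an antigen is lost, first try different sonication settings or a stronger detergent, and repeat the same checks.

His untreated dilution series remains suitable for comparing relative amounts of this preparation, although it does not prove that the vesicles are intact. He should run the six conditions before assessing the analyzer, and program in only a control that removes the paired signal while preserving both antigens.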